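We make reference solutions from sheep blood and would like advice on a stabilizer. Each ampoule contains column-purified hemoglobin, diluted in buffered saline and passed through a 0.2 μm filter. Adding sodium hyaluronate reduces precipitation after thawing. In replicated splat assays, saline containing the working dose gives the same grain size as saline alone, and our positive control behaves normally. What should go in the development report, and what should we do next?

Comparing additive in saline with saline alone is standard, and its weakness is that it can overlook inhibition that appears only with cells. That matters when cells are being frozen. Your ampoules hold purified, filtered protein, so the comparison stands and no red cell groups are needed.

Record the mean largest grain sizes, their ratio and its uncertainty. Conclude that hyaluronate showed no detectable recrystallization inhibition at the working dose. Then investigate protein stabilization, starting with aggregate measurements before and after freezing, with and without the polymer.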